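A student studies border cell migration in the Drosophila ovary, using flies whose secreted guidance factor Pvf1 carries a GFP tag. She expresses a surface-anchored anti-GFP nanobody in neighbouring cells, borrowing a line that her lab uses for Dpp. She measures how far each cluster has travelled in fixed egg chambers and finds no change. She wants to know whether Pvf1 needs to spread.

**Does her result show that spreading is unnecessary?**

It does not. A nanobody that traps one ligand can miss another with a compatible tag, so she must first look for Pvf1 accumulating on the expressing cells.

**What should she try if none accumulates?**

She should express a Pvf1-binding form of its receptor, PVR, in bystander cells. This approach comes from worm FGF and needs validating in flies.

**How should she validate it?**

She should image capture, then compare ligand on equally positioned clusters with and without the sink. Partial depletion may leave many migrating normally.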